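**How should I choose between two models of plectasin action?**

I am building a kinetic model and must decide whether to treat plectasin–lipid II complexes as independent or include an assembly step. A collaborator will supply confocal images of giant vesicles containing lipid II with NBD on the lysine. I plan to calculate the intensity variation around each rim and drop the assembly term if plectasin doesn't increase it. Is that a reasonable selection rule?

Have your collaborator move the NBD to the far end of the isoprenyl tail before collecting any images. Plectasin clusters are seen with that probe and are missed with the lysine one, despite the lysine side chain being unnecessary for binding. Your rule would discard a real process, and no choice of image statistic would make those smooth rims evidence against it.

The replacement has to be custom made. Request DOPC vesicles with 0.4 mol% probe, imaged both untreated and with 1 µM plectasin, and calculate your rim variation on those two sets.

Your model term describes association of the peptide, so it also needs support that doesn't rely on a fluorescent lipid mimicking the native one. Ask a specialist facility for signal-enhanced solid-state NMR with 0.5 mol% undyed lipid II and a one-to-one mixture of nitrogen-15 plectasin and carbon-13 plectasin. Contacts between the differently labelled molecules show association, and a sample without lipid II tests its dependence on the target. Keep the assembly step in your model and evaluate it against these data.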